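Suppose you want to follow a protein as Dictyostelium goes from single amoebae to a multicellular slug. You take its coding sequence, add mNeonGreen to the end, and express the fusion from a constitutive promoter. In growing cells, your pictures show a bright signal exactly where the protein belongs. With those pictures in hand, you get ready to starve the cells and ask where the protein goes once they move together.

Before you do, look at which end of the fluorophore is exposed. When mNeonGreen's C-terminus is free, a reporter that shines during growth can be nearly dark in the slug. You might blame the promoter, but the yellow protein Achilles stays bright under the same promoters. We suspect degradation, although that remains an inference.

So ask where your protein accepts a tag. If its N-terminus is available, build mNeonGreen, linker, protein, stop codon. If the fluorophore has to be last, or has no partner, choose Achilles, which you can image with ordinary GFP settings.

Laboratories disagree about how general this loss is, and rescue by reversal is known only for Lifeact, so test your own protein. Compare both orientations with an Achilles fusion, holding vector, promoter and microscope settings constant. Image growing cells and the front and rear of about ten undiluted slugs for each. Subtract background, then divide median slug intensity by median growing-cell intensity. If a construct retains far less than Achilles does, suspect the tag or its placement.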